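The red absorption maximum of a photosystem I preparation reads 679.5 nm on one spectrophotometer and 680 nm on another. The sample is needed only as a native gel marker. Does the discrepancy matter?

No, it doesn't matter. A difference of 0.5 nm is within the normal wavelength agreement between routine spectrophotometers, and the top of the photosystem I band is broad enough that noise, bandwidth or the sampling interval can move the reported maximum that far. Both readings are typical of photosystem I, and there is no need to recalibrate anything.

What counts for a marker is that the complex stays intact and runs as a defined band, so go ahead and use it:

1. Thaw it on ice in dim light and spin for 5 to 10 minutes at top speed in a cold microfuge to remove aggregates.
2. Load about 1 to 2 µg of chlorophyll, which usually gives a visible green band, using the same detergent and loading buffer as your samples.
3. Run the gel cold and photograph it before staining, while the green bands are easy to identify.

Make sure you know which form you have, because cyanobacterial trimers, monomers and plant photosystem I with its antenna migrate very differently. Bound detergent and lipid also affect mobility, so it is better for locating photosystem I than for assigning exact masses. Freezing the remainder in single use aliquots with about 10% glycerol will keep the band consistent from gel to gel.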